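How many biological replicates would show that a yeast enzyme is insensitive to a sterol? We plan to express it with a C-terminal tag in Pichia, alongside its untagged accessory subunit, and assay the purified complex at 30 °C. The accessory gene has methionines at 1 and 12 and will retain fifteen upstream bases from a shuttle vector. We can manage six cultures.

All six would share a construct containing inherited sequence next to the start codon. Such sequence can shorten the product, probably by relocating initiation, and replication simply reproduces any error built into the plasmid. If your accessory subunit starts at residue 12 and still binds, you might obtain a very precise, false finding of insensitivity.

Remnants can cause this kind of truncation and loss of regulation in mammalian cells. Whether yours does so in Pichia needs checking before you count replicates. Delete the fifteen bases while preserving the coding sequence, and make a comparison construct starting at methionine 12. Your purified subunit should give one band about 1.2 kDa above it; use mass spectrometry if the separation is unclear. Then begin with three independent preparations, titrating sterol against the intact complex, the truncated complex and enzyme alone.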